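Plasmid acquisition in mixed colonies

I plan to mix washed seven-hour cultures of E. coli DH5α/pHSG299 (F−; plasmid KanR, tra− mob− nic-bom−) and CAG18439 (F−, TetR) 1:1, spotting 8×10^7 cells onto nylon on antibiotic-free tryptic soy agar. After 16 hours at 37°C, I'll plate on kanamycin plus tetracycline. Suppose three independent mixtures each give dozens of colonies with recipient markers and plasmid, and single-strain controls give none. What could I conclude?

My first question is whether such close contact could allow conjugation. That needs transfer machinery and an origin of transfer. Both strains are F−, and the plasmid lacks tra, mob and nic-bom, so crowding supplies neither requirement. An unnoticed helper element would also have to mobilise a plasmid with no origin, which makes this a remote explanation.

Is there enough DNA for another route? Roughly 4×10^7 donors carrying a few hundred copies each hold about 10^10 plasmids, or some 30 ng, before any growth. Lysis of just 1% would release about 10^8 copies right beside the recipients. The spot might reach roughly 10^9 cells, so dozens of colonies would mean a frequency around 10^-8 to 10^-7 if most were plated. Even very inefficient uptake could supply that, although vesicles or an unnoticed phage could also carry DNA at such rates.

Could the colonies arise without transfer in the spot? Mutation could produce occasional resistance, but it would not put the plasmid into cells bearing the recipient's markers, and the single-strain controls are blank. Transfer after plating should be minor, since kanamycin quickly stops the protein synthesis that a new recipient needs to express resistance, whereas the spot offers 16 drug-free hours. Restreaking would exclude mixed colonies.

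I would conclude that pHSG299 moved reproducibly, at low frequency, into CAG18439 by a nonconjugative route, without artificial competence treatment. Transformation by donor-released DNA is the leading explanation, but the mechanism is not yet demonstrated. A large drop with DNase I present throughout the mixed growth would support it, while persistence would suggest protected DNA or poor enzyme access. I would report plasmid-bearing colonies per recovered recipient, because early recipients can divide and dozens of colonies may represent fewer transfer events.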